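Dear student,

Whenever we copy a mixture, some sequences come through better than others, and counting more copies only describes the distortion more precisely. Someone cloning a plant's transcripts can find one form dominant in every replicate, then see another take over with a different forward primer. Duplicated first exons give two messages that amplify unequally, probably because their leaders differ. It takes a second route to expose the first one's preference.

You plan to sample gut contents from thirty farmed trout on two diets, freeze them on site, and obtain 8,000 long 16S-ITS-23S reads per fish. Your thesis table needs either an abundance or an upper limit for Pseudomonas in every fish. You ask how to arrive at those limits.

Your reads also reach you by a single route. If Pseudomonas fares as badly as the disfavoured transcript, a limit calculated from them will be far too low, and could suggest a false dietary difference.

Such profiles can record nothing for a genus at 10% or more, yet detect it in other samples. Neither depth nor positive tankmates can give you a limit. Nobody has established why, and labs' experiences differ, so check with a mock community of trout strains.

For the table, run Pseudomonas and total bacterial qPCR on the same DNA, using different primers, known positives and extraction blanks. Where qPCR is also negative, enter its validated detection limit as a share of 16S copies. Leave unconfirmed zeros without a percentage.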